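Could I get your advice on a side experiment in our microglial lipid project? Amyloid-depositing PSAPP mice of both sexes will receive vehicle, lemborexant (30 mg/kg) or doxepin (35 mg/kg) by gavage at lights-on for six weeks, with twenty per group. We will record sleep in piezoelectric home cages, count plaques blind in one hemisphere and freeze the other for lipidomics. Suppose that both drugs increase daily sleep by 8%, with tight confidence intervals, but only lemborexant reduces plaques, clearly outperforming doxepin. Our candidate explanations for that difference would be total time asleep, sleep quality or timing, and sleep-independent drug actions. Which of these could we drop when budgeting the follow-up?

Gavage at lights-on adds stress and interrupts sleep, but our vehicle group gets that too, along with whatever the vehicle itself does. Sex affects plaque burden, though balanced groups handle that, and blind counts in twenty mice per group make a clear difference credible. Freezing the other hemisphere costs this comparison nothing.

Both drugs do more than promote sleep. Blocking orexin can change feeding, autonomic tone and REM sleep, while doxepin at 35 mg/kg reaches muscarinic and adrenergic receptors and monoamine transporters as well as histamine receptors. As a cationic amphiphile, it can also disturb lysosomal lipid handling. So sleep-independent actions stay, and since daily totals say nothing about stages or timing, so does sleep quality.

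Dropping duration is tempting, but it depends on what the cage floor reports. It infers sleep from stillness and regular breathing, which an awake, sedated mouse can also produce. That works well in untreated animals, yet here we're comparing two drugs that may affect movement and breathing differently, so the errors needn't cancel. An 8% gain is roughly an hour a day. If half an hour of quiet wakefulness under doxepin were scored as sleep, its true gain would be only half of lemborexant's. Tight intervals wouldn't reveal that, because a consistent scoring error can be very precise.

We can't drop any of the three yet. Unequal true sleep is a credible risk, though we don't know that the cages misread either drug. We should budget for all three and include EEG/EMG under vehicle and both drugs on the same dosing schedule, which measures actual duration along with quality and timing.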